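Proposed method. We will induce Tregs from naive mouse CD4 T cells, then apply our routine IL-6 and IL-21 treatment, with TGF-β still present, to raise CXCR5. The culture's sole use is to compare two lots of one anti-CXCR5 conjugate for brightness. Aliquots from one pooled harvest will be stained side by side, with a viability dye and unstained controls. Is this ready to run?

Review: Culture-to-culture variation is the obvious concern, but both lots will see the same harvest.

The treatment does promote one trait at another's expense, which misleads whenever the answer requires both. IL-6 and IL-21 erode culture-induced FoxP3, so anyone wanting CXCR5+FoxP3+ cells should instead activate naive cells for 3.5 days with only TGF-β, anti-IFN-γ and anti-IL-4, leaving IL-2 alone.

Your question, however, requires only CXCR5. Most of your CXCR5+ cells will probably lack FoxP3, but that cannot change which lot stains the same sample more brightly. Run the culture as written, stain equal cell numbers at matched antibody concentrations, and compare the lots at identical instrument settings.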